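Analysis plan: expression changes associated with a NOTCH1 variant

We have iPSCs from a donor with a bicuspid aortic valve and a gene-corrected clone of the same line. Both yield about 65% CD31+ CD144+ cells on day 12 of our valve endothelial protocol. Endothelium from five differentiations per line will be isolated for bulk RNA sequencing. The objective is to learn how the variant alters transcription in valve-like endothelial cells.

A quick comparison of the double-positive pools could mistake a difference in vascular content for gene regulation. For a gene ten times higher in vascular cells, a 20% vascular share gives 0.8 + 0.2 × 10 = 2.8 times the endocardial level. Matching total endothelial yields does not exclude this.

We will therefore divide live CD144+ singlets into LEPR+ CLDN5− endocardial cells and CLDN5+ vascular cells, using fluorescence-minus-one boundaries. Antibodies must target extracellular epitopes, with CLDN5 staining demonstrated on unfixed vascular controls. NPR3 will not be used for selection, because it would retain chamber endocardium at the expense of valve endothelium.

Sequencing will proceed once qPCR finds CDH5 in both fractions, LEPR and TMEM108 enriched in the endocardial one, and CLDN5 and PREX2 enriched in the vascular one. Genotypes will be compared within fractions, and each batch's vascular share will be reported separately.

Both clones will be piloted, since this gate's purity has not been established transcriptome-wide. Pending a primary valve benchmark, we will describe the cells as endocardial-enriched.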